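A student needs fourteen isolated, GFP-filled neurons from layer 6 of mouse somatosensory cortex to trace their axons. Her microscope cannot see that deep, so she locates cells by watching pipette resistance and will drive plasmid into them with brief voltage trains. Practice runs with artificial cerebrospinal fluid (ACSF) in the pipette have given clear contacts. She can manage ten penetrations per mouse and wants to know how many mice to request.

Work backwards from a traceable axon. It requires days of expression, which requires a neuron that recovers from electroporation. While permeabilised, that neuron is exposed to the pipette's contents. Her practice contacts test none of this, and with ACSF or saline she should expect little or no labelling. Sodium disturbing ion gradients is a possible, untested explanation.

She should therefore dissolve her plasmid, at 50–300 ng/µl, in 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm.

Contact comes from membrane obstructing the tip, so a 10 MΩ pipette should stop at 10.8–11 MΩ. Other things also obstruct tips, so she should release pressure and listen for 1–2 minutes, then challenge silent cells with 10–200 nA for 2–5 ms. Only spiking cells get electroporated.

Assuming roughly one labelled cell per six penetrations, with 70% usable, she needs 14 ÷ (10 × 1/6 × 0.7) = 12 mice. These assumptions have limited support, so two or three additional pilot brains should come first.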